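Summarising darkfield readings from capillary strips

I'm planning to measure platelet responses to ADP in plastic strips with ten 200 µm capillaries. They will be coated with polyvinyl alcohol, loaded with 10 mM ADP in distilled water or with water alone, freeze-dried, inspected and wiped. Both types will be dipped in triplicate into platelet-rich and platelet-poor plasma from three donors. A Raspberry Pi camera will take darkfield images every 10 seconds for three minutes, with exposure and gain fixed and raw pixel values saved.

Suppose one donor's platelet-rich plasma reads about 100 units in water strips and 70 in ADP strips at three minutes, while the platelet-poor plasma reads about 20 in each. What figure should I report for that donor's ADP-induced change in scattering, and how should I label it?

Your readings contain about 20 units from plasma, plastic and camera offset, leaving 80 attributable to platelets in the water strips and 50 in the ADP strips. The question is whether anything besides a platelet response could explain that 30-unit gap.

Dried reagent could scatter light. A 200 µm capillary holds roughly 30 nL per millimetre, so 10 mM ADP leaves about 0.15 µg per millimetre. That redissolves to roughly 5 mg/mL, well within its solubility and small beside about 70 mg/mL of plasma protein. ADP diffuses from wall to centre in tens of seconds or less, well inside your three minutes. Residue would also tend to brighten a darkfield image, and your platelet-poor readings match in both strips, so an optical artefact approaching 30 units is not credible. Nor should the agonist run out, since even a hundredfold loss during loading would leave 100 µM, against the 5–20 µM usually needed for a strong response.

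The other consideration is how far aggregation can proceed once filling stops. At roughly 300,000 per microlitre, platelets sit about 15 µm apart and take minutes to meet by diffusion, whereas shape change takes seconds. Filling supplies some early collisions, so your signal can include both shape change and aggregation, and it need not be proportional to the number of platelets aggregated. That affects the label but leaves the arithmetic intact.

Report about 38%, calculated as 100 × [(100 − 20) − (70 − 20)] / (100 − 20) = 37.5%. Label it "ADP-induced decrease in background-corrected darkfield scattering at 3 minutes, relative to water control", and state that the background was matched platelet-poor plasma and that 10 mM was the loading concentration. Give the raw readings alongside it. The uncorrected 30% understates the change in platelet signal, and "percent aggregation" would claim more than you measured.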